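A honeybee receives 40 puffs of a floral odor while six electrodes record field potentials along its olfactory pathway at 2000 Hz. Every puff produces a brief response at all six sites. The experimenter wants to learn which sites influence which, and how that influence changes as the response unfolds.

Signals travel with delays, so the present voltages depend on earlier ones:

x(t) = Σ_r A_r(t)x(t−r) + e(t).

Here A_r holds the lag-r couplings and e is noise. Covering 5 ms requires ten lags. Letting the couplings drift randomly, and correcting them from prediction errors, gives the General Linear Kalman Filter.

Moving the sum to the left and Fourier transforming, with couplings locally fixed and sampling rate Fs, gives

A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/Fs).

Row k describes the inputs to site k, so site j's share is |A_kj|² / Σ_m |A_km|², the squared partial directed coherence.

Stacking all puffs supplies 40 errors per correction, making adaptation faster but more variable. With 2000 corrections per second and adaptation constants around 0.02, the many coefficients can absorb noise, reproducing the voltages well through false connections. Stacking therefore needs downsampling or much smaller constants.

Instead, filter each puff with both constants at 0.02 and average the shares. Erratic errors shrink, although peaks come later. These values rest on limited rat and simulated data, so confirm that nearby settings give the same bee network.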